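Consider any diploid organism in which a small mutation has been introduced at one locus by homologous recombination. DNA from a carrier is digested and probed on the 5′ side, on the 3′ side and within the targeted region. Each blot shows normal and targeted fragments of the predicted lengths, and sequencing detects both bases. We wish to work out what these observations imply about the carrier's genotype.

A fragment's length depends only on the distance between neighbouring restriction sites. Each normal copy, N, therefore yields one length, and each mutant copy, M, another, whatever lies beyond those sites.

Replacement produces the genotype M/N. A tandem duplication spanning the sites can instead produce MN/N. Both contain the same kinds of copy, so both give identical band positions and a mixed peak. The observations cannot separate them.

The amounts do differ, since M/N has two copies and MN/N has three. Let R be the quantity of a target shared by M and N, divided by that of an unlinked reference. Dividing cancels the DNA input, leaving R = kC, where C is copy number and k is constant. Wild type has C = 2, so:

C = 2 × R(carrier) ÷ R(wild type).

Measure R by quantitative or digital PCR, because sequencing peak heights are too imprecise.

A second test follows from removing the untargeted chromosome. In homozygotes, M/M lacks normal sequence, whereas MN/MN retains it. The same holds opposite a null lacking the region. Claim replacement only once C is two or N disappears.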